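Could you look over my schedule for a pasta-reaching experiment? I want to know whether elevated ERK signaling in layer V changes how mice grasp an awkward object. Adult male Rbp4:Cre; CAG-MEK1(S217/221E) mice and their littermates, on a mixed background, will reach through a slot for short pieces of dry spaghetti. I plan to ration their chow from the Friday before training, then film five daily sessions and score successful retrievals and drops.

Replace the ration with a brief fast. Anecdotally, these mutants can sicken and die under ordinary mild restriction. Rbp4:Cre recombines in the liver as well as the cortex, and their livers are enlarged, though whether that explains the deaths is untested.

First record weight, condition and survival in freely fed mutants and littermates at testing age, and agree on humane endpoints with your veterinarian. For healthy animals of both genotypes, remove chow 2 hours before one daily 5-minute session and return it afterward. Look for steady weight, good condition and enough attempts to score. If healthy mice attempt too few reaches, lengthen the fast for everyone, to 4 hours at most.

Both genotypes learn pellet reaching over five days this way, so check that your spaghetti draws enough attempts too. The shorter fast hasn't been shown to improve survival, which is why daily health checks must continue.

If the mutants stay well and reach readily, keep the schedule. If they sicken, even with free food, stop fasting them and try brain-restricted targeting.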